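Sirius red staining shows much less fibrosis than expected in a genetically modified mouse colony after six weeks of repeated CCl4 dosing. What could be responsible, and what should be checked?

The first thing to suspect is that the mice sustained less injury, either because the modification reduces CCl4 activation or because dosing fell short. Wild-type littermates treated alongside them are the quickest guide. If those scarred normally, look at the genotype, and if they also have little fibrosis, look at dosing, background, timing and staining.

1. The mutants may activate less CCl4. This requires pericentral CYP2E1, which can fall when Wnt/beta-catenin signaling or zonation is disturbed. Measure CYP2E1 in untreated mice, since CCl4 itself destroys it, and compare ALT and necrosis 24 to 48 hours after one dose. Staining alone cannot predict injury, as mice lacking endothelial Wnt secretion can keep some CYP2E1 yet escape detectable damage from a single dose. That may not hold with repeated dosing, so check ALT during the course too. If injury is reduced, switch to DDC diet or bile duct ligation. Thioacetamide shares the same dependence on CYP2E1.
2. Dosing may have been inadequate. A usual regimen is 0.5 to 1 mL/kg of CCl4 itself, diluted in oil and given intraperitoneally twice weekly. Check that the dose was not calculated as the diluted mixture, and prepare it fresh in tightly sealed glass because it evaporates.
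3. The background may be relatively resistant. BALB/c mice generally scar more than C57BL/6, and FVB mice less. Use littermates matched for sex and age, and extend to 8 to 12 weeks if controls respond weakly.
4. Harvest may have been too late. Fibrosis begins to regress within days of stopping, so collect two to three days after the final dose.
5. The stain may be underreporting. Vessel walls and portal tracts should be strongly red in every section. If they are pale, restain beside a known fibrotic liver for a full hour in picrosirius red, rinse in acidified water and dehydrate quickly. Hydroxyproline provides an independent measure.

If early injury is equal and these checks pass, the modification may truly protect against fibrosis. Low alpha-SMA and Col1a1 would suggest reduced stellate cell activation, whereas normal activation with less collagen points toward faster degradation or impaired deposition. Confirm that in a second model before calling the line antifibrotic.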